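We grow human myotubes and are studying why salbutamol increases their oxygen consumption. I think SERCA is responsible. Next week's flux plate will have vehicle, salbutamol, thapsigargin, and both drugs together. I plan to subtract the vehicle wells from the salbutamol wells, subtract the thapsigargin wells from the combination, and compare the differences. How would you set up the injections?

Read every well untreated first (B), inject thapsigargin or vehicle and follow it for about an hour (D), then inject salbutamol and capture the peak (P).

Change the subtraction too. If thapsigargin raises resting respiration but leaves the peak intact, subtracting thapsigargin-only wells manufactures inhibition. Use group means to compute 1 − (P − B)thapsigargin / (P − B)vehicle for the stimulated wells. SERCA dependence is plausible only if P − B drops without toxicity.

This behavior is known from limited adipocyte work, so check D − B in your myotubes.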